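At a glance, I'd have said that a fishing boat with no recorded position in port had stayed at sea. My reading says otherwise: transmitters can fall quiet near harbour, so a rule requiring an in-port record misses real visits.

Brain imaging has its version. EEG equipment, probably the cables, darkens part of a scan, and software discards everything below a set brightness. Working cortex then looks inactive. Each rule throws out real cases for lacking one expected sign.

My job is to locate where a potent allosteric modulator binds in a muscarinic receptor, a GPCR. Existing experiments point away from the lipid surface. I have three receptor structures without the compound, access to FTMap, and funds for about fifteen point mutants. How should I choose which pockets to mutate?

I'd normally demand 16 probe clusters, reasoning that a potent compound needs a strong hot spot. That would be my brightness mask, or my port record. The true site could be excluded, and all fifteen mutants spent elsewhere.

That soluble-protein standard doesn't hold for GPCR allosteric pockets, where 7 to 13 clusters can support potent binding. Unlike the mask, it has no validated lower setting. I'll take the top three from both FTMap and FTSite in each structure, totalling neighbouring hot spots before discarding anything. Recovery may be poorer without the modulator bound, so I'll spread the mutants across those candidates and reserve a few for lower-ranked pockets.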